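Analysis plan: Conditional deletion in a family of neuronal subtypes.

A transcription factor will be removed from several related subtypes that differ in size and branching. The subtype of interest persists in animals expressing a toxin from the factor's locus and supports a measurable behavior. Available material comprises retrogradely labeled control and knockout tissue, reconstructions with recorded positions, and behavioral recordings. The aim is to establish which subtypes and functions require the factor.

The usual first step would be to classify the surviving subtype as negative and expect no change. We will not rely on that classification, because expression too low to cause ablation may still influence a cell's form.

Expression will be measured by fluorescent in situ hybridization as mean cell intensity minus background, with knockout tissue establishing specificity. We will order subtypes by this value and identify traits that follow the order. If the target expresses the factor, our primary hypothesis is that deletion moves those traits toward the low-expression end in every subtype, carrying the lowest beyond its control values. If sensitive measurement finds no expression, this hypothesis will be dropped for the target.

Comparisons will use matched regions and independently confirmed subtype identities. Cell counts will test for loss. Behavior will be scored for strength and consistency, since a pass criterion would miss partial impairment.

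The precedent is a single factor, so pilot data will set sample sizes. Attributing effects to gene loss within the target will require projection-restricted deletion.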